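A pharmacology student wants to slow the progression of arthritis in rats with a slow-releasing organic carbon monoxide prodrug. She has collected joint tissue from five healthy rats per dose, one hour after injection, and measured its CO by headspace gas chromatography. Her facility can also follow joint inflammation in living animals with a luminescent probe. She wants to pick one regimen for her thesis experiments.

**Question 1. Should she choose the first dose that raises joint CO?**

No. The assay counts the CO that tissue makes naturally along with anything the drug adds. Variation in that background can conceal a brief addition that is biologically active. Requiring an increase could eliminate a useful dose or lead her to an excessive one.

Her groups are also small. The number needed per group is about 16 × (SD/difference)², so detecting a change of half a standard deviation takes about 64 rats. A null result from five, at one time point, would not establish failed delivery.

**Question 2. What should decide the regimen?**

The response of the arthritis should decide it, together with tolerability. She first checks tolerability and carboxyhemoglobin in healthy rats, remembering that carboxyhemoglobin is a poor guide to benefit. She then runs a two- to four-week pilot in arthritic rats, starting with about six per group. Each dose needs a matched group given the CO-depleted product, because the rest of the molecule could affect inflammation too. Single and divided weekly doses should run concurrently at equal weekly totals.

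She images weekly and fits log(signal) = a + b×day + c×treatment + d×day×treatment using generalized estimating equations, clustered by rat. A negative d means slower worsening than in the matched control. Under a rule written in advance, she takes the lowest tolerated dose with a worthwhile effect and a 95% confidence interval for d wholly below zero.

**Question 3. What still needs checking?**

She should confirm the benefit with joint histology and a downstream marker suited to arthritis, treating the marker as support only. This approach rests on limited evidence in mouse cancer models, so doses and effect sizes may not transfer, and she should check that her log signals are roughly linear over time. Joint CO stays descriptive unless she shows that it tracks response in her rats.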